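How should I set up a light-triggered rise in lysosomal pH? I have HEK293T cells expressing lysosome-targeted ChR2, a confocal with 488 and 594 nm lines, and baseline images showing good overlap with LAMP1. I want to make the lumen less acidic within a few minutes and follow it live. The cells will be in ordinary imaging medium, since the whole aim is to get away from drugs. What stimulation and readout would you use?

The usual plan is to open ChR2 and let protons drain out, but with V-ATPase running, ChR2 acidifies HEK293T lysosomes within a couple of minutes. It alkalinises them only when the pump is blocked, for example with bafilomycin A1. One unproven explanation is that cation efflux relieves the voltage opposing the pump, so extra pumping outweighs the leak.

Use the chloride pump NpHR3.0 instead:

1. Coexpress mCherry-tagged lysosomal NpHR3.0 with lysosomal pHluorin.
2. Record a baseline with dim 488 nm light, then stimulate at 594 nm while imaging.
3. Plot F/F0, the background-subtracted fluorescence divided by its prestimulation value. Expect steady brightening over one to three minutes as pH rises.
4. Choose the lowest power that gives a clear response while identically lit cells expressing only the tag and reporter stay flat.

The evidence comes from one cell line with few replicates, so confirm the direction in your own dishes. Calibrate before quoting pH units, and keep recording if you need to know how long the shift lasts.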